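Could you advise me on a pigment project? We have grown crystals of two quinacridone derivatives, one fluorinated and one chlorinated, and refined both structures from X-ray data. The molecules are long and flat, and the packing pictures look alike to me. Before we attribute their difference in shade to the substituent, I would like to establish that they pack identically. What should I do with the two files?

Plan on two checks, because either can overstate the resemblance. First, run XPac on corresponding core atoms and inspect the shared arrangement, called a construct. XPac can report 3-D similarity while matching only alternate molecules, so confirm that none is skipped.

Next, run Mercury's Crystal Packing Similarity, allowing molecular differences. With flat pigments, the default 15 molecules may cover just one double layer and miss different stacking. Use 20 to 30, and see that the cluster reaches beyond that layer.

Call the pigments isostructural only if the construct includes every molecule and the enlarged cluster overlays completely.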